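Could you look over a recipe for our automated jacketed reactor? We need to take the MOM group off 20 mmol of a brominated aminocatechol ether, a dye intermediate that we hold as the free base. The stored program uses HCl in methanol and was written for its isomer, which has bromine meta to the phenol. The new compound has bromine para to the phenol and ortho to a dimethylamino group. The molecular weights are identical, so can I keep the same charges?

Moving the bromine para to the phenol and ortho to the amine puts it on a readily protonated carbon, so the old program does not transfer. HCl can now cause debromination and replacement by chlorine. Use HBr, where any bromine that leaves should become Br₂ and be able to return.

That explanation is tentative and experience is sparse, so begin with 0.2 mmol. Inspect the crude LC-MS at 44 and 78 units under the product's ⁷⁹Br peak for the chloro and debrominated compounds, respectively. NMR alone could miss the former.

If it is clean, rinse all chloride from the vessel and feed lines. For 20 mmol, charge 200 mL of dry methanol, add no electron-rich scavenger, and take the solution to −60 °C. Meter in 6.0 mL of acetyl bromide slowly enough to contain the heat of HBr generation. Program a 30-minute cold hold followed by about 12 hours at room temperature. Sample for completion, then remove the solvent under vacuum. Keep the product as its hydrobromide, and measure the ionic bromide before reporting yield.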